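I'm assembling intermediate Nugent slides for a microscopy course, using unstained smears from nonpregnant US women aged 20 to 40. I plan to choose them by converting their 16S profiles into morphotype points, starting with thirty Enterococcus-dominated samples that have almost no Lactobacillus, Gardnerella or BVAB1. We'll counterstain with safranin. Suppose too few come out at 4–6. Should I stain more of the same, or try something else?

You are using one method to forecast another, in specimens that the second was never designed to describe. A conversion that serves well for familiar material can then miss consistently, and taking more of the same material only repeats the miss.

Here the conversion awards four points for absent lactobacilli and none for cocci, so your thirty look ideal. Expect it to overestimate their scores. You could use up irreplaceable smears and end by blaming the stain.

Communities dominated by Enterococcus, or by Staphylococcus, most often score 0–3 despite that arithmetic. Nobody has established why, but scarce Lactobacillus reads are an unreliable way to find raised scores.

I would change how you choose. Take any archived samples that have both a profile and a blinded score, assign their subtypes against VALENCIA's reference centroids, and tabulate the scores for each. Keep the Enterococcus subtype, IV-C2, apart from the other IV-C groups. Then stain from whichever subtypes actually yield the most scores of 4–6, and have each slide read blind before it joins the teaching set.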